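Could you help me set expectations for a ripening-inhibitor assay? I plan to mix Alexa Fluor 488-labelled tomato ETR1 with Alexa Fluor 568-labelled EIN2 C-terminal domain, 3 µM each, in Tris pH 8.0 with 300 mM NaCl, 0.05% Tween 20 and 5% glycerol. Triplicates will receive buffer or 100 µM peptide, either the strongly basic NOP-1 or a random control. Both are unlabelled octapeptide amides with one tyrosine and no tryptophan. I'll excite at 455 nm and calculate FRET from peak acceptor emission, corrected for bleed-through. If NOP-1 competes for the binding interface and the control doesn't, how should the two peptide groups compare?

Your readout treats a fall in acceptor emission as separation of the proteins, so the main question is whether the peptide could dim the dyes directly. Tyrosine can quench Alexa Fluor 488, and a basic peptide could be attracted to these negatively charged dyes. However, collisional quenching at 100 µM over a lifetime of about 4 ns amounts to less than roughly 1%. A substantial effect would need the peptide to stay bound to a good fraction of the dyes, with submillimolar affinity, which is unlikely with 300 mM NaCl screening the charges. Neither peptide has tryptophan, the stronger quencher, and the control supplies the same amount of tyrosine. Adding peptide to your singly labelled bleed-through samples would confirm this, but I wouldn't expect it to change the comparison.

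The other consideration is whether 100 µM is enough to compete. That is about a 33-fold excess over either protein, but an octapeptide will probably bind more weakly than the whole EIN2 domain. Some complex may therefore survive, which affects the size of the drop without changing its direction.

If NOP-1 competes as you propose, expect clearly lower corrected acceptor emission, near 603 nm, with NOP-1 than with the random peptide, which should stay close to buffer. Donor emission near 519 nm should rise somewhat in the NOP-1 samples, a useful sign that energy transfer has been lost, since simple quenching would not brighten the donor. A partial reduction in FRET is more likely than complete loss, with its size depending on the relative affinities.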